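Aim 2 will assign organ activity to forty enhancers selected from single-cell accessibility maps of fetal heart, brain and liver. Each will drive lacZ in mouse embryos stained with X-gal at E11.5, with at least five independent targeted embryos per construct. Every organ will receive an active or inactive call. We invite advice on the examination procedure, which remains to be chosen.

Reviewers will look first at replication, but five embryos comfortably allow the two concordant ones expected for targeted integration.

An inactive call, however, requires that stain would have been seen if present. In an intact specimen, that is doubtful wherever native colour competes with the dye or one structure crowds another. The E11.5 liver, blood-rich and just below the heart, has both handicaps, which is probably why even unambiguous whole mounts can miss its activity. Used alone, they could undercount liver enhancers and overstate cardiac specificity.

I recommend scoring intact embryos and then sectioning before any liver is declared inactive. If forty is too many, prioritise heart positives and enhancers most accessible in liver populations, including erythroblasts. Specify xylene-free paraffin embedding, because xylene can dissolve the stain. Cut 5 µm sections through both organs, and require blue within liver cells on at least two. Add a third category, "not detected in whole mount", for negative livers left uncut.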